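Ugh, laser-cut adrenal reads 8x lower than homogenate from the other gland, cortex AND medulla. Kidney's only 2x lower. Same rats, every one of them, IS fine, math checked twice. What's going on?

Most likely your laser-cut recovery differs by tissue. IS added at extraction can't reveal earlier losses or trapped drug.

If there's any fixing, staining, ethanol or xylene, my bet is washout. Solvents strip the adrenal's abundant lipid and any drug in it. Cut unfixed, unstained, dried sections instead.

If yours are already untreated, suspect incomplete extraction or degradation. Try sonicating longer in 1:1 isopropanol/acetonitrile, and minimize time at room temperature. Next come missed pieces or laser damage, so check the caps and cut larger shapes.

To tell these apart, extract three adjacent whole sections: one straight from the cryostat, one after slide prep, and one prepped and laser-cut. Include kidney, and see where the drop appears.

If even the untouched section stays low after re-extraction, suspect the homogenate, since attached fat can inflate a lipophilic drug's level. Trim one gland closely, halve it, and compare both methods.

If the gap persists, your raw adrenal-to-kidney ratios are about fourfold low. Divide laser-cut values by each organ's geometric mean laser-cut/homogenate ratio and report them as scaled, noting that equal recovery in cortex and medulla is assumed.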